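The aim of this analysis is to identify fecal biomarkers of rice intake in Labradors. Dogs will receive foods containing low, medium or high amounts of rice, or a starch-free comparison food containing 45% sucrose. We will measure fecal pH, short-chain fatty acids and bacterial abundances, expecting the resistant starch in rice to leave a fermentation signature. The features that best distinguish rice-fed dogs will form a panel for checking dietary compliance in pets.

Diets will enter marker selection only if tolerated. In Beagles, starch-free food with about 45% dextrose causes diarrhea, which presumably explains the accompanying high pH, low short-chain fatty acids and altered microbiota. Should sucrose affect Labradors similarly, a rice-versus-sucrose panel could simply detect loose stools.

A few dogs will therefore receive the sucrose food for up to two weeks beforehand, with stool score, fecal dry matter, intake and weight compared against their usual feeding. The target is 3.5–4 on a scale from 1 (liquid) to 5 (hard). Repeated scores below 3, or falling intake and weight, will end the pilot. We would then substitute pregelatinized starch and repeat the pilot to learn whether that helps. Monitoring will continue throughout the study.

Versions of one corn recipe differing fourfold in resistant starch yield similar total short-chain fatty acids and microbiota. Findings vary among laboratories, however, so we will assay our finished foods and test every pairwise contrast. Markers that distinguish tolerated diets will advance, and those that depend on a group with diarrhea will be dropped.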